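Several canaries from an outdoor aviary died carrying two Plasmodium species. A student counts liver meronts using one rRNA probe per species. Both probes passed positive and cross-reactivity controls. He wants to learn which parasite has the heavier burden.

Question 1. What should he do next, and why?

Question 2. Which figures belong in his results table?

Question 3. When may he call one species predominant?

Answer 1. He should apply a genus-wide probe to an adjoining section from every canary. Even well-controlled species probes can leave meronts unlabelled in some co-infections, so their sum is an unreliable total.

Answer 2. Using species densities A and B and genus density G from corresponding fields, he lists A/G, B/G and (G − A − B)/G. That last fraction stays unassigned, because sharing it proportionally would assume equal probe sensitivity.

Answer 3. Wherever there is a shortfall, he may do so only if that species alone clearly accounts for over half of G, allowing for section-to-section variation.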